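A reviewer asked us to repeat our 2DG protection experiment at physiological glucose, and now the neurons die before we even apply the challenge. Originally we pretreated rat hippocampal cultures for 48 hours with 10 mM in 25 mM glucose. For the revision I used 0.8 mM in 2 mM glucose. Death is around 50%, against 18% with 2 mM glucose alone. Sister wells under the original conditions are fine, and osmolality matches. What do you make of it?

My best bet is that 2 mM glucose is enough on its own but too little with 2DG present. You kept the 2DG to glucose ratio at 0.4, but the same ratio can become more toxic as glucose falls, even with far less inhibitor. The 18% death without 2DG may be ordinary background, so compare it with untreated 25 mM wells.

The mechanism isn't settled, but these are the causes I'd consider, with the first two probably acting together:

1. Too little glucose gets through even when its concentration is maintained. The ratio only sets uptake when transporters are near saturation, and at 2 mM they aren't, so flux may fall below what survival needs. Find where your cultures tolerate the ratio by testing glucose/2DG at 10/4, 5/2 and 2/0.8 mM, each against the same glucose alone. To stay at 2 mM, titrate 0.1, 0.2, 0.4 and 0.8 mM 2DG, and take the highest dose that adds no death.
2. Glucose is depleted during the 48 hours. Consuming 1.5 mM barely changes 25 mM medium, whereas it leaves yours at 0.5 mM, with 2DG competing ever more effectively. Use more medium per cell, measure glucose every 12 hours and top up to 2 mM from a concentrated stock. Treat the controls the same way, adjusting each to its own reading.
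3. The switch itself is stressful. An abrupt drop from 25 mM, especially with a full medium change, can injure mature neurons. Step down through half-changes over several days, and check that pyruvate and supplements match the original medium.

One plate should separate these. Run 2 mM glucose with and without top-ups, each with 0 or 0.8 mM 2DG, and add the lower doses with top-ups, the fixed-ratio series and a 25 mM control given the same medium change. Score death and glucose at 6, 24 and 48 hours. Rescue by top-ups points to depletion, death only with 2DG despite steady glucose points to inadequate flux, and early death without 2DG points to the switch. Use an assay that reads below 1 mM and check it against 2DG alone, which can register as glucose.

If 2 mM remains too fragile, use 5 mM glucose if tolerated, explaining that this is nearer plasma than brain levels, or shorten pretreatment to 24 hours. Confirm that your chosen mixture still inhibits glycolysis, for example by lower lactate release, and adds no death through to your final readout. Retitrate the challenge too, since it may hit harder in low glucose. If no tolerated dose protects, report that the effect depends on glucose concentration.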